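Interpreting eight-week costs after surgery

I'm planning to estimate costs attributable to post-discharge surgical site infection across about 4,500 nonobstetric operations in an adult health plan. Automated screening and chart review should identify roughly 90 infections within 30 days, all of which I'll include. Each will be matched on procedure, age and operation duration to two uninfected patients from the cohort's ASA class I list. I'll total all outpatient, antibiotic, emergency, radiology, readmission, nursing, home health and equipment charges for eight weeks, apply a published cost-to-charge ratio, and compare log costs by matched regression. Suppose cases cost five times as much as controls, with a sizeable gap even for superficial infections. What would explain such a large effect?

Let's look at who enters each group. We take every infected patient, whatever their health, but draw controls only from ASA class I, meaning people without systemic disease. Diabetes, obesity and other chronic illnesses raise infection risk, so many cases, probably most, will be ASA II or higher. Matching on procedure, age and duration doesn't remove that difference.

Then we count all charges for eight weeks, including care those illnesses would have required anyway. Healthy controls may need little beyond a follow-up visit, so our denominator is small. As a rough illustration, if comparable uninfected patients cost twice what ASA I patients do, our fivefold ratio becomes 2.5-fold. That much bias is plausible. Readmissions can make deep infections truly expensive, but a sizeable gap for superficial ones also fits a baseline difference.

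So the likeliest explanation is a real infection cost inflated by comparing sicker cases with selectively healthy controls. We can't attribute the full fivefold difference to infection, and regression can't repair it without sicker controls. We should redraw controls from all uninfected patients, matching additionally on ASA class and accounting for comorbidity and preoperative spending. Comparing presurgical costs, and analysing ASA I cases alone, would help gauge the inflation.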